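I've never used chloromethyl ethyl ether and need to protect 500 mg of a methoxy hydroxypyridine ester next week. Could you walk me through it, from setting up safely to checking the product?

I'd use DIPEA in dichloromethane, unless the hydroxyl is next to the ring nitrogen. That makes it a 2-pyridone, which can react mainly on nitrogen in dichloromethane, so use DMF to favour oxygen and trial a little first, as selectivity varies. Treat chloromethyl ethyl ether as a volatile, flammable carcinogen: get your risk assessment approved, and work in a hood with laminate gloves, goggles and lab coat. Keep dilute aqueous ammonia ready for decontaminating syringes and glassware.

These amounts assume a methyl ester (about 2.7 mmol):

- Stir the substrate and DIPEA (1.2 mL, 2.5 equiv) in your dry solvent (10 mL) under nitrogen at 0 °C.
- Add the chloride (0.38 mL, 1.5 equiv) dropwise, warm to room temperature and follow quenched samples by TLC for 2 to 16 hours.
- Stir with saturated bicarbonate (10 mL), vented, for 30 minutes. Extract (for DMF, use ethyl acetate and wash well with water), dry over sodium sulfate and evaporate in the hood.
- Run a column in hexanes/ethyl acetate with 1% triethylamine.

If it stalls, try potassium carbonate (2 equiv) in DMF.

Look for a mass gain of 58, a methylene singlet at 5.2 to 5.7 ppm and ethyl signals near 3.7 and 1.2 ppm. A 2- or 4-hydroxypyridine can also react on nitrogen, giving the same mass, so check the methylene carbon: about 90 to 95 ppm indicates oxygen, and 72 to 85 ppm nitrogen. Confirm by HMBC.

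Filter your deuterochloroform through basic alumina first, since traces of acid can remove the group.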